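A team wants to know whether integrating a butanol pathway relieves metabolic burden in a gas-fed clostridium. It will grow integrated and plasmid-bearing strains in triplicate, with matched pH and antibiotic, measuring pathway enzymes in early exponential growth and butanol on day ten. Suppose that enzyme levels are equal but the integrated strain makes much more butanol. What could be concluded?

**Model answer.** The possible cause and its effect are measured over different periods. Equality at the outset cannot eliminate a factor that is free to change while the outcome accumulates.

Here enzyme supply is known only for young cultures, whereas butanol reflects ten days. Crediting reduced burden because "expression was the same" could overestimate the plasmid strain's enzyme supply and dismiss a real explanation. The team could conclude only that the integrated strain produces more from a similar start.

Pathway levels that match early can differ by stationary phase, and antibiotic selection does not guarantee that plasmid-borne expression holds up. Evidence for this decline is limited, and its cause is unknown. The team should locate each strain's plateau in a pilot and harvest on entry to stationary phase, with gas available and before density falls. If only one harvest is affordable, this one should replace the early one.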